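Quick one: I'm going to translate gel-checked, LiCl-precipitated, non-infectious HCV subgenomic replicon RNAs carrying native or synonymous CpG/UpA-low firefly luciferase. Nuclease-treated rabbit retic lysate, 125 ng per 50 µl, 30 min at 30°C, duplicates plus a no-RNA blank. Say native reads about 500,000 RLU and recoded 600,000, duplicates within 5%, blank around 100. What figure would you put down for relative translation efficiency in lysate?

The blank is negligible, so I get 600,000 divided by 500,000, or 1.2. What I want to check is whether the lysate could be saturated, which might squeeze a larger difference towards one.

Your input is 2.5 µg/ml, which for a replicon of roughly 8 to 10 kb is about 1 nM. Reticulocyte reactions commonly take tens of micrograms per millilitre of much shorter messages, so you would probably need at least tenfold more RNA before capacity became a serious concern. Thirty minutes is also within the lysate's usual productive period.

Could the RNA preparations differ instead? A 20% error in intact RNA input would account for the whole gap. Gel checking and LiCl precipitation make major degradation or free nucleotide carryover unlikely, although small quantification differences remain possible and would not show up in duplicates. That limits how much I would read into the extra 20%, but it would not hide a severalfold effect. The recoding is synonymous, so light output per enzyme should be comparable.

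I would put down about 1.2 for recoded relative to native, or 120%, and describe the two as translating similarly in lysate, with at most a slight advantage for the recoded RNA.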